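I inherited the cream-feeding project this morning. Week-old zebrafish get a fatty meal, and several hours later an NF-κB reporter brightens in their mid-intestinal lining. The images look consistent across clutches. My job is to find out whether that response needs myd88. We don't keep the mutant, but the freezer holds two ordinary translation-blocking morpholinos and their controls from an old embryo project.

The specialized enterocytes in these images drink from the gut lumen by pinocytosis, and they take in enough plain morpholino to reduce a target's expression. I would have expected endosomes to trap it all, but a useful amount gets through. So our freezer stocks should do, without conjugates or gavage. Injecting eggs would leave too little activity by feeding day.

I'll put 6-day larvae into 20 µM oligo, which means 40 nmol for a 2 ml well, with siblings in control oligo. After 24 hours I'll add the cream, keeping the morpholino present until imaging.

I should score only the pinocytic segment, since I can't assume any delivery further forward. A fluorescein-tagged oligo in nonreporter siblings will show its boundaries.

The approach has a short track record, so I'll measure Myd88 protein there, expecting only a partial drop. If it turns over slowly, I'll allow 48 hours. Before believing a dimmer reporter, I want agreement from the second oligo, a dose response, and normal feeding and transit with fluorescent beads. An unchanged reporter could just mean leftover protein.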